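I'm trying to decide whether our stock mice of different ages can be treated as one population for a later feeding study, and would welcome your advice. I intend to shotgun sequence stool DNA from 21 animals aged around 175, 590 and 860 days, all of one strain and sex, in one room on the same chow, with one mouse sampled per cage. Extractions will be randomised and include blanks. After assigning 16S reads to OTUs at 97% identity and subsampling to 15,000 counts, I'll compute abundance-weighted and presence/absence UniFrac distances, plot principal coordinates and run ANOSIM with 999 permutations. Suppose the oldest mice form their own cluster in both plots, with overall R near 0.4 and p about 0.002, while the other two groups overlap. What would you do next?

UniFrac responds to how much phylogenetic branch length samples share, so one question is whether the metric could have produced the cluster. The presence/absence version is sensitive to rare lineages near the detection limit, whereas the weighted version mainly follows abundant ones. An artefact would have to affect both and also track age. If the groups were interchangeable, either metric would give R near zero and mixed ages in the plots. Another distance might alter the strength of separation, but is unlikely to erase it. Equal depth, randomised extraction, blanks and one mouse per cage remove the obvious alternative sources.

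ANOSIM can also respond to unequal spread, and old mice may be more variable. Spread alone, however, would tend to scatter them around the others, whereas here they form their own cluster in both plots. The difference might reflect birth cohort or survival as well as ageing, but any of these would still matter for a feeding study.

The stock should therefore not be treated as one population. The next step is to plan the study without the 860-day animals or, if old age is of interest, to give them their own stratum with enough animals to examine a diet-by-age interaction. The 175-day and 590-day mice are reasonable candidates for combining, although overlap with about seven per group does not establish equivalence, and their metabolism may differ. Diets should be randomised by cage within each age group, with a baseline stool collected from every mouse.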